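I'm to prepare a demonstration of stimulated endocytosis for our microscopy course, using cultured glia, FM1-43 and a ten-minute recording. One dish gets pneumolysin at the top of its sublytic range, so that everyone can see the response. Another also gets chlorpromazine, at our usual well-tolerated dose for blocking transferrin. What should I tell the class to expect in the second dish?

That dish receives two treatments whose safety is known only separately. When one uses up a membrane's tolerance, another can tip it into injury, and the inhibitor is no longer simply subtracting a pathway.

With pneumolysin this high, chlorpromazine may well leave the dish just as bright, with more damaged cells. It blocks the glial response at low toxin doses, but adds cytotoxicity and loses its effect at higher ones, perhaps through dye leakage or repair-driven uptake. The class would go home believing that the route is insensitive to the drug.

I can't promise a dim dish until I've rehearsed the combination. I'll take the toxin down in twofold steps, with vehicle, drug, toxin and both, and count propidium iodide-positive cells over the same ten minutes. I should expect inhibition at a lower dose, where stimulation is still visible, fewer than about 5% stain, and chlorpromazine doesn't raise that fraction.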